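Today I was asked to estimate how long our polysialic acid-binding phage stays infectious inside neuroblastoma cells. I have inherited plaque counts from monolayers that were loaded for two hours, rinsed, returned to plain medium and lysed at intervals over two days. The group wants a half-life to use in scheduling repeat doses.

Fitting these counts would confuse loss of surface phage with decay inside cells. I cannot rely on acid, which can hurt cells yet leave phage bound, or on proteases, which spare some particles. I need a new time course. After loading, I will compete phage off with 1 mg/mL polysialic acid in medium, using three fresh five-minute rounds at 37 °C, then five PBS washes. At each harvest, I will subtract an identically processed, unlysed sample's titer from the lysate's. I will fit those differences only if the unlysed share is small.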